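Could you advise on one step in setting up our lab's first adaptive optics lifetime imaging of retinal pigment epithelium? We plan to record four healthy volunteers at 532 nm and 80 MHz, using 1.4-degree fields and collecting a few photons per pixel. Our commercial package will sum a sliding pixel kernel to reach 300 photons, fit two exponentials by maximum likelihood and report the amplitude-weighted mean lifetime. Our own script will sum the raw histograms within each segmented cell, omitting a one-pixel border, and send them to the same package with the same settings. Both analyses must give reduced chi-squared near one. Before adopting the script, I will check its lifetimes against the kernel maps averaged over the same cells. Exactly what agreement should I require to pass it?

My first thought is to require agreement within a few percent, since the photons, package and settings are shared. But that only works if a correct script should reproduce the kernel result.

The two fits receive very different photon counts. At 300 photons, two lifetimes and their relative amplitude are poorly constrained. Maximum likelihood handles Poisson noise properly, but can still be biased at low counts, and the amplitude-weighted mean is sensitive to the short component. Averaging kernels reduces scatter without removing that bias. A whole-cell histogram should contain more photons, so it could give a systematically different and better answer.

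Could reduced chi-squared near one reassure me? It cannot settle this, because quite different parameters can fit a sparse decay equally well.

I also doubt that the photons are really the same. Kernels can reach into borders and neighbouring cells that the script excludes. Even with identical pixels, fitting a sum is not generally equivalent to averaging fits. Four volunteers would help me measure an offset, but would not tell me which method caused it. A correct script could thus fail my comparison, while a slightly misplaced mask could pass in uniform tissue.

What the script actually does is select pixels and add integers, and I can test that exactly.

I would therefore set no pass threshold against the kernel maps. For several cells from each volunteer, I would independently sum the same border-trimmed regions, using the package's region tool with binning off if available, and require identical counts in every time bin. With identical instrument response and starting values, the fitted lifetimes should then match to the package's numerical repeatability. I would also overlay the masks on the intensity images to catch shifts or transposition.

I am confident that a correct script will pass. I expect some offset from the kernel maps, though I cannot predict its size or direction. Other labs' findings on this offset are mixed.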